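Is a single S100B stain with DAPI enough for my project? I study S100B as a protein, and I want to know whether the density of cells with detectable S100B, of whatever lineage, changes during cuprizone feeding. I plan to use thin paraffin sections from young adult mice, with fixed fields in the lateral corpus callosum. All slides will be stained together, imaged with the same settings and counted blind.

Yes, that is enough for the question you are asking.

S100B causes trouble in this region when it stands in for astrocytes as a whole. In thin paraffin sections of young adult mouse brain, it can miss a third or more of GFAP-positive cells in the lateral corpus callosum, whether or not the mice receive cuprizone, while labeling nearly all of them at the midline. Someone who wanted lateral astrocyte numbers would need GFAP to detect those cells.

You, however, want the cells with detectable S100B, whatever their lineage. A GFAP-positive cell without that signal falls outside your definition, so leaving it out is correct. Likewise, the oligodendrocytes that S100B labels belong in your total, and you have no reason to subtract them.

Your fixed positions, shared staining run and blinded counting suit this comparison. Go ahead with S100B and DAPI, apply the same detection threshold to every group, and report the result as S100B-positive cells per unit area in the lateral corpus callosum.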